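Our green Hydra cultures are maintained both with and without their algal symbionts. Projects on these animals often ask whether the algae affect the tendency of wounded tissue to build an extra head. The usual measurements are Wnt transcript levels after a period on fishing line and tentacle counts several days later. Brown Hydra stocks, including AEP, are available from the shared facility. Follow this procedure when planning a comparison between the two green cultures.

A quick reading could take Wnt induction as proof that heads are coming, or take two zero counts as proof that algae make no difference. Neither follows. Among brown Hydra, Basel, 105 and AEP all induce Wnt genes after impalement, but AEP fails to make the ectopic heads that the others do. Your green stock might likewise be unresponsive with or without algae.

1. **Choose Basel as the positive reference.** It is the best characterized responder, with 105 as a fallback. An AEP reference cannot distinguish poor technique from an unresponsive stock.
2. **Pilot both green cultures beside it.** Knowledge of strain effects is slim, and these conditions may not transfer to another species.
3. **Take off heads and feet immediately before wounding.** Organizers left in place block ectopic heads despite early Wnt expression.
4. **Run the line sideways through the midcolumn and leave it for 12 hours.** Sustained injury produces more ectopic tentacles than a momentary one.
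5. **Add intact impaled animals and an immediate-withdrawal group.** The former are negative controls, and the latter reveals the effect of keeping the wound open.
6. **To examine the aboral end, thread separate trimmed animals lengthwise for 12 hours, then amputate their oral halves.** The regenerating oral end otherwise suppresses aboral heads, probably by recovering its inhibitory activity first.
7. **Record each animal's ectopic tentacles four days after injury.** Responses run from one tentacle to a whole head, so counting only complete heads misses some.
8. **If structures form, check TCF dependence.** In a repeat, compare recovery in 5 µM iCRT14 with 0.05% DMSO. Expect a reduction in Basel, and confirm that green animals tolerate the dose.
9. **Read the reference first.** If Basel responds while both green cultures show only Wnt induction, suspect their background and leave the symbiont question open. If either green culture responds, use the pilot frequencies to set sample sizes.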